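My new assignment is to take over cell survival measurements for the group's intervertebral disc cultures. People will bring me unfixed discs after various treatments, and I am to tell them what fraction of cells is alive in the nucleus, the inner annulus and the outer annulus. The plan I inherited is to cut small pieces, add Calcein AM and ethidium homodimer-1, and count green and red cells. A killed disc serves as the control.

The essential step is to loosen the matrix before adding dye. I will put 3–5 mm pieces, sorted by region, into 1 mg/mL Collagenase P in serum-free, high-glucose DMEM for 1 hour at 37°C. Cutting alone can leave live outer annulus cells unstained, probably through poor Calcein AM penetration, while ethidium still finds the dead ones. That turns roughly 90% viability into a few percent. Because the nucleus suffers less, the error would pass for a regional effect.

The inherited control would never warn me, as killed tissue has no green to lose. I am adding a fresh disc and expecting above about 85% in each of its regions.

After digestion, everything gets 6.3 µM Calcein AM and 0.8 µM ethidium homodimer-1 for an hour in the dark at 37°C. I will wash twice, image at once with settings chosen from both controls, and calculate 100 × green/(green + red) over at least three fields away from cut edges.

Support for this comes from one laboratory's bovine work, so human discs or cultures beyond overnight will need both controls rechecked.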